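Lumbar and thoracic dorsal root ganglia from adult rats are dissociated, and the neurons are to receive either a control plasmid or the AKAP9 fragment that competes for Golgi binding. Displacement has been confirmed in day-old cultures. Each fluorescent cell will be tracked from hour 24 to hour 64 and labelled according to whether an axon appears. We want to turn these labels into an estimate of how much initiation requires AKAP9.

The recording ends 40 hours after the fragment was validated, and prolonged expression of this fragment reduces viability.

Let s be the fraction of initially axonless neurons that stay viable, and p their probability of initiating. If dying cells grow no axons, the apparent failure fraction is

F = 1 − sp = (1 − s) + s(1 − p).

The first term is death, and only the second reflects living cells that fail. Halving s therefore halves observed initiation without any change in p. Dividing by s does not repair this if survivors are weak expressers, because their p describes an incomplete perturbation.

We thus need a perturbation that preserves s and acts in time. Marked CRISPR knockout delivered before plating is fast enough, lowering AKAP9 by 48 hours and suppressing initiation through 64. The procedure follows from these requirements.

1. **Start early.** Nucleofect about one million fresh cells with membrane GFP and BFP-marked Cas9 against AKAP9 (0.5–1 µg each, 2 µg maximum). Exchange the medium after two hours.
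2. **Define baseline p.** Include a non-targeting guide, preferably independent targeting guides, and GFP-only neighbours.
3. **Verify the perturbation.** Stain companion dishes for AKAP9 and GM130 at 48 hours, without assuming loss at 24. This timing is thinly documented. Test γ-tubulin recruitment by GM130/γ-tubulin proximity ligation against same-age controls, since recruitment is temporary.
4. **Observe events.** Image throughout hours 24–64 at 10–20 minute intervals and about 20–50 ms exposure, scoring first sustained axons blind.
5. **Estimate p per rat.** Use p = initiating neurons / viable, initially axonless neurons. Record deaths and prior axons separately, and check that s matches controls.

The difference in p concerns whole-cell AKAP9 and initiation only. Locating the effect at the Golgi requires fragment assays at 24–36 hours, with survival checked locally because that window is approximate.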